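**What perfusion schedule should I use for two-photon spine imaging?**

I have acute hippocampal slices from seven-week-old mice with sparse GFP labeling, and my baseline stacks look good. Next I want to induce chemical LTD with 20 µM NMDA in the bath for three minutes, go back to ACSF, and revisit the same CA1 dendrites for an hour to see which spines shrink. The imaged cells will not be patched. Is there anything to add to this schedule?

Follow the NMDA immediately with five minutes of 100 µM APV, and only then go back to ACSF. Use a separate, prefilled line, timed to reach the chamber at the end of the three minutes. LTD still develops with this sequence.

Changing reservoirs does not instantly remove NMDA from a slice. That is probably why some neurons at this age remain irreversibly depolarized after ordinary washout. Without an electrode, you could mistake spine loss in an injured cell for plasticity, while dropping damaged dendrites could select for hardy neurons.

Run carbogenated ACSF at 3 mL/min and 32°C, with 1.3 mM magnesium and 1 mM ascorbate throughout. Image control slices on the same schedule with just the APV step. You can also keep APV present throughout induction, which blocks LTD, to test specificity.

This is a workable recipe, but how much each component protects cells is unknown. Patch a few neurons under your objective to verify that they repolarize and their synaptic currents decline, and report how many imaged cells you lose per condition.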